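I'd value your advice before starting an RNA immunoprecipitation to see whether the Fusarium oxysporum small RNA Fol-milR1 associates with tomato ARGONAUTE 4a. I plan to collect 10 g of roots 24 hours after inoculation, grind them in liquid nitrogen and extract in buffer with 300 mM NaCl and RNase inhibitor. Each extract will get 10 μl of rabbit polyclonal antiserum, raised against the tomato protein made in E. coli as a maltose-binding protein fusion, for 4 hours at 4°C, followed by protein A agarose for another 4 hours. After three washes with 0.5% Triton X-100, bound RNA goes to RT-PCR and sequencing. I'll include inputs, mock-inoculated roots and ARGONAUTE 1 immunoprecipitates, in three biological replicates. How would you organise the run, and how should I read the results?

Our RT-PCR detects any Fol-milR1 on the beads, so let's ask how it could arrive without having been on tomato AGO4a.

The antiserum might catch a fungal Argonaute. However, plant and fungal Argonautes share a fold much more than they share surface epitopes, and fungal protein should be scarce at 24 hours. Substantial cross-capture is unlikely.

RNA could also stick to beads or bind after grinding. Stickiness should affect AGO1 precipitates similarly, and salt and detergent reduce it. Eight hours allows some new binding, but most Argonaute already holds a guide, and loading is inefficient in cold, dilute extract. Without real association, we would expect similar traces in both precipitates.

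We can run this as planned, processing each replicate's samples together, keeping everything cold, saving inputs before adding antiserum and checking protein recovery by western. Mock roots test detection specificity, while infected-root AGO1 provides the binding comparison. Sequencing should show mainly 24-nucleotide tomato RNAs with AGO4a and 21-nucleotide miRNAs with AGO1. Reproducible Fol-milR1 enrichment relative to input and AGO1, above other abundant fungal RNAs, supports association with AGO4a. Equal traces suggest background, and absence is informative only if the input is positive and the pulldown worked.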